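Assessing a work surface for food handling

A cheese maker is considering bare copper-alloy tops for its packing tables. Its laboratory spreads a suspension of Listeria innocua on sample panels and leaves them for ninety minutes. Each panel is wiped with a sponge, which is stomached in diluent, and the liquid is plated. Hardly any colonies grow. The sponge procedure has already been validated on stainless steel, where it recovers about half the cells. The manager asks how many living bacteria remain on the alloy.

Doubling the sponge count could understate the recoverable bacteria by orders of magnitude. A recovery efficiency measured on steel describes the collection of largely healthy cells. Copper leaves injured ones, which probably die during wiping and stomaching yet can recover if placed straight onto gel. Contact plates may therefore yield 100–1,000 times more colonies from copper, although the methods nearly agree on steel.

To answer the manager, sample separate, equal areas of alloy and steel by both sponge and contact plate, matching exposure time, medium and incubation. Plate all the liquid. For each material, find the gap G by subtracting the mean log10 sponge count from the mean log10 contact count. The alloy's G minus the steel's G estimates the part due to copper. Where sponges yield nothing, report "below detection" and give the gap as a minimum.

Report the contact count as the fuller measure of recoverable cells, with the sponge count listed separately. The evidence covers few strains and products, so the factor for this organism and alloy must be measured locally.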